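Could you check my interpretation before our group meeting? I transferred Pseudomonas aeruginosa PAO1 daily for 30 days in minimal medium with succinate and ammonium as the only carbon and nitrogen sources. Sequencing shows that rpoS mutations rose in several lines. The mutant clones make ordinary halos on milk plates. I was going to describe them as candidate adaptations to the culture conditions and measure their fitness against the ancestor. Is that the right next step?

Labeling these clones cheaters on the strength of their genotype would be a mistake. That concern belongs to populations fed protein, where rpoS mutants can clear milk normally while living off an aminopeptidase secreted by others. Your cells take up succinate and ammonium directly. They need no extracellular protein digestion, so that form of exploitation cannot explain their rise, and your plan is sound.

1. Precondition each mutant and a neutrally marked ancestor separately in your evolution medium.
2. Mix them equally in replicate cultures, and run one normal transfer cycle. Include a marked versus unmarked ancestor control to measure any marker cost.
3. Count both competitors at the beginning and end. Work out m = ln(final CFU/initial CFU)/time for each, and divide the mutant's value by the ancestor's.
4. Record monoculture growth curves to see whether lag, rate or yield has changed.

A ratio reliably above 1 supports adaptation to your regime. To attribute it specifically to rpoS, restore the ancestral allele and check that the advantage disappears.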